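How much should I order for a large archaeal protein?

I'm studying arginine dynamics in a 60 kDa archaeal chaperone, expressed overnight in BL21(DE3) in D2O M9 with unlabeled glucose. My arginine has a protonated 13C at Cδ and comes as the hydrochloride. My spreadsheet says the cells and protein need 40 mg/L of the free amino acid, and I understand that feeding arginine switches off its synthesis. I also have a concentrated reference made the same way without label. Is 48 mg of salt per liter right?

What stands out is that your host still makes arginine, and 40 mg/L sits at the foot of its sigmoidal labeling curve. Feedback inhibition doesn't make the spreadsheet figure sufficient. Expect weak incorporation there, with over 85% requiring around 80–120 mg/L, or 96–144 mg/L of your salt.

That range is for short inductions in ordinary water, and even then reports are mixed. With D2O and overnight expression, check before placing the full order:

1. Grow small cultures at 40, 60, 80, 120 and 160 mg/L of free arginine under your actual conditions. Add it at OD600 0.6 and induce 30 minutes afterward.
2. Purify each and record 1H–13C HSQC spectra alongside your reference.
3. Compute 0.011 × R/s from labeled-to-reference heights, with R for arginine Cδ–Hδ and s averaged over methyls. It's only approximate, and deuteration may leave your reference peaks too weak. If so, use mass spectrometry.
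4. Fit a sigmoid and order for the lowest dose on the plateau.

If that's too expensive, grow fewer liters at that same concentration.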